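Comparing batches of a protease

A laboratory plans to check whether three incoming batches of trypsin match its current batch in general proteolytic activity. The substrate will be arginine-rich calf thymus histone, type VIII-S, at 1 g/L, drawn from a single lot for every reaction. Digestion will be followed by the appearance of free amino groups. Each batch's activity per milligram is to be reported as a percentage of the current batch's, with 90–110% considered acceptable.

Type VIII-S needs special care when it is meant to stand for H3. Tryptic LC-MS/MS shows mostly H4 and H2 variants in it, with H3 in the minority, so an H3 molarity requires a measured mass fraction and an H3 effect requires a test with pure protein. Here the histone is simply something to digest. Every enzyme batch meets the same lot, and the result is a ratio of rates that is valid whichever histone predominates. The ordinary procedure applies.

1. Prepare enough substrate stock for the whole comparison. Use a buffer near pH 8 that is free of primary amines, since these would react with the detection reagent.

2. Dilute all four enzyme batches to the same protein concentration, and keep them cold until use.

3. Bring the substrate to the assay temperature and add enzyme, giving a final histone concentration of 1 g/L. Run each batch in triplicate in the same session, with substrate-only and enzyme-only blanks.

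4. Withdraw samples at zero time and at several early intervals. Stop them all in the same way, and measure free amino groups with a reagent such as o-phthaldialdehyde.

5. Subtract the blanks and fit the initial linear part of each time course. Confirm that halving the enzyme approximately halves the slope. If it does not, dilute the enzyme further and repeat.

6. Divide each slope by the mass of enzyme added to obtain its specific activity. Relative activity is 100 times the specific activity of the incoming batch, divided by that of the current batch. Report the mean and the spread of the replicates.

Record the substrate by product name, lot number and mass concentration. No analysis of its individual histones is needed for this purpose. Proceed with type VIII-S as planned, and accept the batches that fall within 90–110% of the current one.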